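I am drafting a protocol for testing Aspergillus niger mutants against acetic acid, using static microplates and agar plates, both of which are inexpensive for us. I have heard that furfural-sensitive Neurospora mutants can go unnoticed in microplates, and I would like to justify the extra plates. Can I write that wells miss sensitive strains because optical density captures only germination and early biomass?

No, that would present a guess as the cause. You can say that a Neurospora crassa deletion strain can be markedly sensitive to 60 mM furfural on agar while appearing normal in static, 20-hour wells. Your explanation is one candidate. Another is that the defect emerges only under more severe or prolonged stress, since that dose holds wild type back about eight times longer on agar. For Aspergillus and acetic acid, a similar mismatch is a possibility to check.

You could write: "Because microplates can miss furfural sensitivity in N. crassa, we include agar as a precaution."

Then specify untreated, moderate and strong acid doses in each format, since one dose can conceal a difference. Have users track colonies for several days, divide treated extension rate by untreated rate, and compare the result with wild type's. Ask for lag and final density from the wells, plus separate germination counts, because a mutation can alter just one of these. Use the precautionary wording, and require normal results on every measure before a mutant is discarded.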